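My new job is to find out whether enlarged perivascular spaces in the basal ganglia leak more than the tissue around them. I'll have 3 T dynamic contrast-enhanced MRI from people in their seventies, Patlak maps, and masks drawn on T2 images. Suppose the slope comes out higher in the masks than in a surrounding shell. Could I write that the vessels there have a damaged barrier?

Most people would start with a paired test on the slopes. That tells me about leakage per tissue volume, but my sentence is about vessel walls. With slow leakage, the slope is roughly permeability times vessel surface per tissue volume, and I can't assume that mask and shell contain equal surface.

So I'll extract plasma volume (vp) too, keeping each shell at a similar depth to its space. In ageing white matter, slope and vp often go up together. That varies from lab to lab, so I need to see which way they run in these basal ganglia masks.

Next I'll model slope against region with a random intercept per person, add vp while changing nothing else, and see how far the region coefficient moves. If it collapses, I still can't declare the barrier intact. A wide vessel holds more plasma for its wall area, and adjustment could absorb a real permeability increase. If it holds, surface could still explain it.

I'll show vp and both coefficients, and my sentence will say "more leakage per tissue volume."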